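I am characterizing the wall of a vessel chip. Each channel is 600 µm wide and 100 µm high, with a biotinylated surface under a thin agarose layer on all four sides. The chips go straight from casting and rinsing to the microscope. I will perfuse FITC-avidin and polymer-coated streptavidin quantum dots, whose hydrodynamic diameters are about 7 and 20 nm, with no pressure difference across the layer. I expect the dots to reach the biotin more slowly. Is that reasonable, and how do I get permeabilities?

Your chips go from casting to imaging without being seeded, so the barrier is only a gel, and your expectation is reasonable. Size rankings can fail in living endothelium, where coated dots appear to cross cell bodies while proteins pass between cells. Here both tracers diffuse through the same water-filled pores, and the larger should be slower.

1. Estimate the ratio. Free diffusion varies inversely with hydrodynamic diameter, so the dots should have about 7/20, or a third, of avidin's permeability. Hindrance by the gel may lower that fraction further.

2. Calibrate in channels without agarose. Confirm that each tracer's fluorescence is proportional to concentration and that the surface can bind much more than a run will deliver. A thin gel can pass tracer quickly, so pay attention to saturation.

3. Perfuse each tracer at about 0.1 µM in 1% albumin, using less if capacity requires it. Record the luminal intensity, I₀.

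4. Image the bound signal, I, every two minutes for about twenty minutes. Flush before each image for long enough to clear unbound tracer from the gel, and count only the time spent exposed to tracer. Sample sooner if the signal levels off early.

5. Fit the straight part of the curve after any initial lag. Because binding is cumulative, this slope measures flux.

6. Calculate P = (dI/dt)(V/A)/I₀, with both intensities representing amounts in the same length of channel. For your dimensions, V/A = ab/[2(a+b)] is about 43 µm, or 0.0043 cm. Express time in seconds to obtain cm/s.

7. Repeat across several castings and record the gel thickness, since a thicker layer lowers both permeabilities.

You can then interpret a lower dot value as ordinary size-dependent diffusion through the agarose.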